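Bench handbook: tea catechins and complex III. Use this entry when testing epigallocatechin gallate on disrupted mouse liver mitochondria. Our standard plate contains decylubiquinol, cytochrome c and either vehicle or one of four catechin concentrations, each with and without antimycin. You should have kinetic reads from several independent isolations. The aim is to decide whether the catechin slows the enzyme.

1. Keep both initial slopes, the total (T) and the antimycin-insensitive (B), alongside S = T − B. Catechins can reduce cytochrome c themselves. Even a blank at the same concentration can mislead, because subtraction assumes equal background whether or not the enzyme is competing for substrate.

2. Compare each isolation with its own vehicle, and calculate confidence intervals across isolations. The identity ΔS = ΔT − ΔB locates the source of any loss.

3. Graph T, B and S together in absolute units before interpreting anything. This step matters most, because S alone conceals what changed. Lower T with unchanged B favors inhibition, higher B with unchanged T favors nonspecific electron transfer, and movement in both may reflect a mixture. An imprecise ΔT cannot establish that T held.

4. If B climbs, omit mitochondria and mix the catechin with each substrate separately, then both. This detects direct chemistry, although it misses bypasses that need mitochondrial material.

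5. Check suspect doses by respirometry before making claims about catalysis, because interference can also mask true inhibition.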